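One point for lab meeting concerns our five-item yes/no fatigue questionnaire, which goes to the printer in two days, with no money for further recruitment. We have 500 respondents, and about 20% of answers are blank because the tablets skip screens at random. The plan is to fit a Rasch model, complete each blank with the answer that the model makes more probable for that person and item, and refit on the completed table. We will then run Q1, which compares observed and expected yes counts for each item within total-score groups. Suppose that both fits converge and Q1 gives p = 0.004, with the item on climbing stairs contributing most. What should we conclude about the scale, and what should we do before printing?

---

Your p value would ordinarily suggest misfit, and stairs is a believable culprit because it could reflect knees or fitness as well as fatigue. Before accepting that, consider whether the procedure could produce the result from a sound scale.

Selective nonresponse would matter, but the tablets skip at random, so the observed answers are unbiased. Both fits converged, which makes numerical failure unlikely. That leaves the filling of blanks.

Using the model's own predictions sounds as though it could only improve fit. However, the Rasch model predicts variation as well as direction. Among people with a 70% chance of saying yes, three in ten should say no, yet your rule gives yes to all their blanks. About 500 of the 2,500 answers become too orderly, and they also help determine the score groups. Refitting can absorb some of this by spreading the item difficulties, but it need not absorb it evenly across items and groups. Q1 then treats the invented answers as real and can reject because responses are too predictable. Stairs could lead simply because of where its difficulty lies.

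I am confident that 0.004 cannot be taken at face value. Whether imputation explains all of it is unknown, so the scale is neither condemned nor cleared, and cutting one of five items would be a costly guess.

You can resolve this as far as the data allow in a day. Restore the blanks and fit by conditional maximum likelihood, using each person's answered items. Only about 164 people will have answered all five, so keep the partial records too. Compare observed and expected yes counts given each person's answered set and score on that set. Calibrate the overall statistic and the largest item contribution by simulating a few thousand Rasch datasets with the same blanks and refitting each.

Unless that analysis of real answers shows substantial misfit, send all five items to the printer unchanged, including the stairs question.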